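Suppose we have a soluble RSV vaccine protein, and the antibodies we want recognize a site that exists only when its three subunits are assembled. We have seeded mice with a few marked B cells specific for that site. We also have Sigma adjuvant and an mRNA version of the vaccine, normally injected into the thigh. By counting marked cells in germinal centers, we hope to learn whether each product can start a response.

Give the protein an intraperitoneal group, and read those animals' spleens. Keep the mRNA in muscle, with intramuscular protein as an extra control, and read inguinal nodes for both. Why break the symmetry? Soluble HIV Env apex trimer in Sigma adjuvant can barely prime rare precursors from muscle, although the same dose works intraperitoneally. Matching routes can therefore make you discard an active protein. The evidence covers one trimer and one adjuvant in mice, and structural damage is only a suspected cause. Our RSV protein may work either way, which is why we pilot both.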